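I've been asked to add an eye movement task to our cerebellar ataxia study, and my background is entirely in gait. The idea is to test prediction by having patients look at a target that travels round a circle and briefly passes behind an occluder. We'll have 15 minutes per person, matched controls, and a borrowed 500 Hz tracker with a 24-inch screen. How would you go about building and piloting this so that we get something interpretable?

I would compare occluded with fully visible tracking within each person, because ataxia impairs ordinary pursuit, which could masquerade as poor prediction.

Use a chin rest at 60 cm and a 0.5° dot on an 8° radius circle at 0.2 rev/s (10°/s). Hide it for 500 ms, once per trial after a full revolution, varying the occluder's location. Ask people to keep following it while hidden.

- Allow four minutes for setup and calibration, accepting points manually if nystagmus interferes.
- Spend two minutes on fixation and stationary targets to measure nystagmus and dysmetria.
- Run 40 eight-second trials, half occluded, balancing directions, with practice and rests.

Make the primary outcome eye velocity, with saccades removed, from 200 to 500 ms into occlusion, compared with the same arc on visible trials. Controls will slow too. Also measure position error at reappearance, since patients may predict well using saccades.

Pilot on five controls, then three or four patients, including someone severely affected. Aim for validation error near 1° and 15 usable trials per condition, and run the whole analysis before recruiting. If patients barely pursue, halve the speed, or have them fixate and judge whether the dot reappeared early or late.

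Record ataxia severity (SARA) and medication, especially sedatives and aminopyridines, which alter eye movements.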